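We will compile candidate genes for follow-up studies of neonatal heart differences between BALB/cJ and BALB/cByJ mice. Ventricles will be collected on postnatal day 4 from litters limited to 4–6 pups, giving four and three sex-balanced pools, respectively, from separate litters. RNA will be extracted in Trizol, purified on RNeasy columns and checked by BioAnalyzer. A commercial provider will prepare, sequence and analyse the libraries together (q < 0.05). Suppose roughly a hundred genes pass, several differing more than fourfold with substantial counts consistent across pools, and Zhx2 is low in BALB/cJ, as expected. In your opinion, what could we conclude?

Let's start with what a standard RNA-seq analysis assumes: reads must match the reference comparably in both groups, and most genes must be unchanged for normalisation to work. The usual mouse reference is C57BL/6J, so some BALB/c reads will map imperfectly. However, our two substrains are very closely related and share nearly all those mismatches, so the bias largely cancels. To create a fourfold difference, we would have to lose three quarters of a gene's reads in only one substrain. That could happen at an occasional rearranged or repetitive locus, but hardly across our list. A hundred changes among more than ten thousand expressed genes also leaves normalisation secure.

Next we ask whether the tissues are comparable. Day 4 ventricles contain several cell types, and their cardiomyocytes are leaving the cell cycle and becoming binucleate. Small differences in maturity could shift some genes, but matched ages, limited litter sizes and separate, sex-balanced litters make sampling an unlikely source of large, consistent changes. A reproducible difference in maturation or cell composition would be part of the biology we want to explain. Low Zhx2 fits the known retroviral insertion in BALB/cJ, supporting both sample identity and our ability to detect a real difference.

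We can conclude that these substrains differ in ventricular gene expression at day 4, and that we have a credible candidate list, with roughly five or fewer false discoveries expected at the nominal threshold. We should prioritise the large, well-counted changes and check their loci for substrain variants. Which genes cause a cardiac difference, and which respond to Zhx2, are questions for the follow-up.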